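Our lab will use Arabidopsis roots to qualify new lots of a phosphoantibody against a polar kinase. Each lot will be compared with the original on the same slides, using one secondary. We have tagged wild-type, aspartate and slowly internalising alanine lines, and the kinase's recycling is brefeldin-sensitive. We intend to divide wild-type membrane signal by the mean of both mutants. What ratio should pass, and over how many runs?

Best answer: Day-to-day staining variation would ordinarily head the list, but your side-by-side design handles it.

The trouble is that your ratio assigns positives and negatives by genotype, while a probe responds to whatever epitope is present. A reversible mark may be missing from the main pool, whereas a fixed imitation of it is present on every molecule.

Slow alanine internalisation suggests that your numerator samples largely unphosphorylated protein. Meanwhile, your denominator may contain the strongest signal on the slide. A good lot could score below one and be thrown out.

Wild type can go unstained at the membrane, probably because its phosphorylated form passes briefly through the interior. Aspartate survives phosphatases and, with some antibodies, stains at that very membrane.

Drop the ratio. For each lot, blot wild-type, phosphatase-treated, alanine and aspartate proteins. If the mimic is recognised and the dephosphorylated and alanine forms are weak, try it as a staining positive. Add wild type with and without 10 µM brefeldin A for 30 minutes, plus a treated knockout lacking epitope-sharing relatives. Establish cutoffs with the original lot over, say, three independent runs. If that validates the pattern, require mimic staining that follows the tag, an internal gain in treated wild type, and no comparable gain in the knockout.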